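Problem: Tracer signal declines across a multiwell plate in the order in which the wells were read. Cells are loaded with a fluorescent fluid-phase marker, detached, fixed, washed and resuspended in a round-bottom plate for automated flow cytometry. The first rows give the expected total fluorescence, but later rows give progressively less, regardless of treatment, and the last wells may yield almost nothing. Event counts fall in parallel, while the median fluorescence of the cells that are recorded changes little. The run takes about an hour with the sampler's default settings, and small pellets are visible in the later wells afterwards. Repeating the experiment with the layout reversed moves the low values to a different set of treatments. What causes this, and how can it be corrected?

The cells are settling while the plate waits to be read. The probe draws from an increasingly depleted suspension, so later wells give fewer events and therefore less total fluorescence. The pellets, steady medians and dependence on reading order all fit this, whereas tracer leakage or bleaching would make each cell dimmer.

To confirm it, pipette a late well up and down and read it again immediately. The event count should recover with little change in the median. Then make the following corrections:

1. Resuspend every well with a multichannel pipette just before loading the plate, avoiding bubbles. Automatic mixing keeps cells suspended more easily than it lifts a pellet.
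2. Turn on mixing before each well, starting with three cycles at about half the well volume. If the sampler uses a shaker, run it every four to six wells. Where neither is available, pause and mix by hand every row or two.
3. Report the background-subtracted median fluorescence of single cells. Total fluorescence depends on how many cells were collected, so it is a poor measure of uptake even in a well-mixed plate.
4. Shorten the run by using about a million cells per mL in 150 to 200 µL and stopping at 5,000 to 10,000 gated events. PBS with 0.5% BSA and 2 mM EDTA helps to limit sticking and clumping.
5. Spread treatments across the plate, and place identical control wells at the beginning, middle and end to reveal any remaining drift.

Validate the settings on a plate filled from one labelled suspension, checking that counts and medians stay flat against reading order. If counts still fall despite good mixing, check the probe height and look for a partial clog, then read half a plate at a time or use tubes.

The existing experiments may be recoverable. Reanalyse them using medians, excluding wells below a fixed minimum, such as 1,000 gated cells. Stained plates kept cold and dark can often be resuspended and reread.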